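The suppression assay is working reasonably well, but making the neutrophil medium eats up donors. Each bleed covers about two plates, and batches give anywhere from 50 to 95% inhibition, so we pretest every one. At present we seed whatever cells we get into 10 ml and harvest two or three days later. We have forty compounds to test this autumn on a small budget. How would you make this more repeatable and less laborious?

I'd make one pooled, frozen lot for the whole screen and use it at the lowest dose that suppresses reliably. Uncontrolled cell density and harvest time probably explain much of your variation. Arginase takes two to three days to deplete arginine, and sparse or early harvests can suppress weakly or even stimulate, because neutrophils also release a T cell stimulatory factor.

- Fix the density and let the volume vary. I'd expect 2.5 million cells per ml for a full 72 hours to work, but timing depends on your medium. On one bleed, compare 1, 2.5 and 5 million at 48 and 72 hours, then keep whichever yields the most usable wells. Hold the serum lot, starting arginine, medium depth and time from bleed constant.

- Bank four to six donors, taking larger bleeds if your approval allows. A 50 ml draw typically gives 50 to 100 million neutrophils. Spin, filter and store each harvest at minus 80, having first compared fresh and frozen aliquots.

- Thaw, pool and aliquot once, including good leftover batches. Titrate a refrozen aliquot at 100 and 75%, then in twofold steps from 50% to about 3%. Fresh medium restores arginine, so suppression may dilute out quickly. Choose a dose giving around 70% inhibition, which leaves rescue easy to detect. This replaces batch pretesting.

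- Freeze responder T cells from one donor too, and keep the stimulus lot constant.

Assuming you're looking for rescue, screen at two concentrations, say 1 and 10 µM, in triplicate. That's 240 wells, or five plates using inner wells with controls. At 25% conditioned medium in 200 µl, you need 15 ml, so bank about 50 ml to cover repeats and dose responses, or four times that if used undiluted. Put suppressed and unsuppressed vehicle controls on every plate, with DMSO matched at 0.1% or less. Check for arginine depletion by adding back 1 mM, which may lift proliferation above control. Retest hits in ordinary medium to exclude general stimulation, then confirm with three individual donors.

If activity doesn't survive freezing, pool two or three same-day bleeds and screen in one or two large runs. If supply is still tight, halve the assay volume. For compounds meant to block arginase or production of the suppressor, you'll need fresh neutrophils, since adding them after harvest can't undo depletion. Condition 200 µl per well with compound from the start, and include compound-only medium to control for carryover.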